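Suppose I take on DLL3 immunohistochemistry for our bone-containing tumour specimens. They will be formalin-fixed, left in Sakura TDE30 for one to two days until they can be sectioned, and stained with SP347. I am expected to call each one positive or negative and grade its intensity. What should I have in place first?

I cannot assume that staining which survives is real. In cell blocks, this treatment weakens true DLL3 and can introduce false membranous signal, the latter resting on just one line and never quantified. For bone, I must find out myself. I would choose Kristensen solution, since prolonged exposure costs cell blocks no detectable signal. Whichever reagent we use, I need formalin-fixed negative and low-positive controls, each half untreated and half decalcified for our longest time, stained with SP347 and a negative reagent control. I will release membranous-only, weak and negative results only when the halves agree.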